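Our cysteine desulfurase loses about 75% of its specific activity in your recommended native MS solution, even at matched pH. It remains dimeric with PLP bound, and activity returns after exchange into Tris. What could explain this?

My best bet is reversible inhibition by the solution itself, assuming it is the usual 100 to 200 mM ammonium acetate. That inhibits bacterial IscS and is a poor choice for following its reactions, so I would switch to ammonium formate. Recovery in Tris argues against damage, but an intact dimer with PLP doesn't guarantee normal turnover. Acetate could compete for the site that binds cysteine's carboxylate, while ammonium or free ammonia could perturb the PLP chemistry. The mechanism is unproven.

Next comes pH drift. Ammonium acetate and formate buffer poorly near neutrality and lose ammonia on degassing, and cysteine hydrochloride or TCEP hydrochloride can acidify them further. Neutralize those stocks and measure the complete reaction at the end, at assay temperature. Third, the exchange may have changed the ionic strength or removed something helpful, such as salt, glycerol or reductant. Finally, the assay may respond differently, particularly if it measures volatile sulfide, so run standards in both solutions using sealed tubes.

To separate the causes, keep the enzyme in Tris and add sodium acetate, ammonium chloride, sodium chloride or ammonium acetate, each at your spray concentration and matched pH. Inhibition by both acetates implicates acetate, by both ammonium salts implicates ammonium, and by all four implicates ionic strength. If none inhibits, add 20 mM Tris to the spray solution, since rescue points to poor buffering or a benefit from Tris itself. A cysteine titration also helps, because competition raises the apparent Km while sparing the maximum rate.

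For your next run, try 200 mM ammonium formate, pH 8.0, with the same reductant as in Tris. Assay it alongside Tris first, since recovery may be partial and other desulfurases may respond differently from IscS. If formate disappoints, try fresh ammonium bicarbonate, watching for unfolding during spraying, or 50 mM ammonium acetate with more cysteine. If ammonium is responsible, try ethylenediammonium diacetate, rechecking pH and activity.

A quarter of the activity is often enough for identifying intermediates, though their proportions may change. Rates in formate are best used as comparisons within that buffer. For rates that match your usual assay, react in Tris and exchange timed aliquots just before spraying, or spray from low Tris concentrations through submicron tips.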